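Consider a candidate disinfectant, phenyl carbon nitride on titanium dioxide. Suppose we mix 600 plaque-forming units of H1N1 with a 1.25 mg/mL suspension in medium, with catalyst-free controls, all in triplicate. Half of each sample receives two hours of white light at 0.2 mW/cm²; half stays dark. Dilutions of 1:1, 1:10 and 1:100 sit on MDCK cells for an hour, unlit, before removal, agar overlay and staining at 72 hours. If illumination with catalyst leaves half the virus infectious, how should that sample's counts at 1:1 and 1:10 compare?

Let's follow the numbers first. If the 600 plaque-forming units are split equally, the illuminated half starts with 300 and ends with about 150. Both dilutions come from that same tube after the light is off, so the surviving fraction is shared and the counts should follow the amount plated.

What else differs between the wells? We dilute the catalyst along with the virus, so any effect it has on the assay would be stronger at 1:1, and catalyst-free controls wouldn't cancel it. Could it damage the monolayer? With a few hundred microlitres on roughly 10 cm², we deliver at most some tens of micrograms per square centimetre. But contact lasts only an hour, the inoculum is removed, and these poorly soluble materials are fairly inert without light. The radicals made during illumination are too short-lived to travel with the sample. To distort the ratio substantially, the particles would have to strip the monolayer or make much of it unable to support plaques, which is unlikely under these conditions, even if some remain under the agar.

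We might also lose virus by adsorption to particles, with some released on dilution. That would need a large, readily reversible bound fraction, and nothing here points to one, particularly with medium components competing for the surface. Our dark catalyst sample has the same particle load at each dilution, so it is the right comparison for both concerns.

We should therefore expect ordinary proportional dilution. Taking 1:1 to mean undiluted, it should give about ten times as many plaques as 1:10, for example 50 and 5 if we plate a third of the illuminated sample's volume. If 1:1 means equal volumes of sample and diluent, the ratio is about five. Each count should be about half its matching control, with 1:10 noisy and 1:100 mostly blank.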